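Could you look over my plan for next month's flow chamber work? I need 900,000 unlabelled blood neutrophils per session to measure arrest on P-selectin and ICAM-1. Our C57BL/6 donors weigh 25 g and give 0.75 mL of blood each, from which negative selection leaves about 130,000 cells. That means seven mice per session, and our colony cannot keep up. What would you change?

I would pilot platelet depletion. Neutrophils in mouse blood commonly travel with attached platelets, which survive washing and lower recovery during selection.

After ethical approval, give each donor 50 µg of depleting anti-GPIbα intravenously, several hours to a day ahead, with isotype antibody for controls. Confirm a platelet fall above 90% using CD41, then count neutrophils before and after selection. You may need half as many mice or fewer, though that estimate is tentative. No downstream effects have been reported, but switch only if recovery improves with activation and arrest unchanged.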